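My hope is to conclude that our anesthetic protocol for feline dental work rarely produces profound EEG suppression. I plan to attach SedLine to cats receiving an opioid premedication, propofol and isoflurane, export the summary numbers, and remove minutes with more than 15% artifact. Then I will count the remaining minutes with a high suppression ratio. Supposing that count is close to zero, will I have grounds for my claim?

I won't from that count alone, since my filter might remove the very minutes I am trying to count. In healthy beagles with needle electrodes and no surgery, SedLine can flag heavy suppression as artifact despite low muscle activity. For premedicated cats having dental work, that is a risk I need to check.

Using isoflurane doesn't excuse me. Its average artifact at peak suppression is low in dogs, but flat EEG is still sometimes flagged. A low artifact figure would also be no evidence of light anesthesia.

I therefore need raw traces as well as summaries. During pauses when the scaler is off, the electrodes are untouched and muscle activity is low, I will compare any flat stretches with continuous ones from the same cat. Artifact that repeatedly rises with flattening and recedes afterward means my filter would undercount suppression. High values throughout point me toward faults or interference, and low values throughout mean suppression isn't being flagged.

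I will classify flagged and unflagged minutes from the trace, suppression ratio and muscle activity, and base my claim on that count.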